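If blood stem cells keep multiplying under an inhibitor, their grower will reasonably suppose that they don't need its target. Yet drugs that dampen interferon signalling can hinder mouse cells in a low-inflammation medium while appearing harmless in an albumin-based one, where cytokines possibly supply the missing stimulus.

Immunologists face a similar temptation. Some vaccine adjuvants stop cultured T cells dividing, and blocking nitric oxide hardly relieves this. Nitric oxide does matter, but prostaglandin E2 maintains the suppression without it. In either field, a backup can make a working part look irrelevant.

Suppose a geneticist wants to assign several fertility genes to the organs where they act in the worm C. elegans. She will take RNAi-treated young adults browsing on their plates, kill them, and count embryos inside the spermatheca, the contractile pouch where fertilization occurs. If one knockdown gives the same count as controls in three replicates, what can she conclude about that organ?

She too would be judging a single intervention by an endpoint that something else might preserve. Her counterpart to the cytokines or prostaglandin may be the worm's own wriggling, pressing embryos out of a weak pouch. She could acquit the very organ at fault.

That explanation remains untested, but a knockdown with an ordinary count can fail most embryo transits in immobilized worms. A raised count would give her a lead, whereas exclusion needs movies. She should immobilize young adults on 5% agarose with tiny polystyrene beads, film first ovulations for up to 30 minutes, and compare failures and timings with controls mounted the same way.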